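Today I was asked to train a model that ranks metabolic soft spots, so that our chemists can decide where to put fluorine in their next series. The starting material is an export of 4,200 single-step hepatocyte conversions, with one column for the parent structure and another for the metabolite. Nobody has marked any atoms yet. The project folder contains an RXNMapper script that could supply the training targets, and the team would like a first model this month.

My model will learn whatever I mark, so the targets come first. These rows contain no oxygen donor or conjugating partner. Faced with a new hydroxyl, RXNMapper can reuse a carbonyl oxygen from the parent, making an untouched carbonyl look reactive. I could end up sending the chemists to protect the wrong position.

I will use maximum common substructure (MCS) alignment, which should give something like twenty points more exact agreement. LocalMapper is a comparable alternative. The ranking comes from a single database and the explanation is only probable, so I will try all three on hand-labelled rows. I need separate tallies of exact, partial and neighbour-only matches, because a true site plus two false ones would pass an overlap test. In partial matches, I will look for old atoms inside new groups.

Alignment alone gets only about two thirds exactly right, so I also need rules.

1. I will set aside multistep rows, simultaneous transformations and chiral inversions, standardise charges and tautomers, and check heavy-atom counts and containment.
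2. I will catch glutathione conjugates early, since bond orders can shift, and tag the atom accepting sulfur. Where a larger metabolite contains its parent, I will tag atoms gaining a neighbour, using the carboxyl carbon for carnitine conjugates.
3. Where the parent contains a smaller metabolite, I will tag the departing carbon, or the retained neighbour if a heteroatom leaves. Hydrolysed esters get the carbonyl carbon, or phosphorus or sulfur if inorganic.
4. Among the rest, oxidative dehalogenation gets the halogen-bearing carbon, epoxide hydrolysis both carbons, and lactone hydrolysis the carbonyl carbon. Otherwise I will use hydrogen or charge changes for identical skeletons, and changed environments from a looser MCS for different ones.
5. I will add symmetric atoms and save the rule name.

Before training, I will check 140 random rows, enough for a five-point margin at 90% accuracy, and give the complex cases extra attention.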